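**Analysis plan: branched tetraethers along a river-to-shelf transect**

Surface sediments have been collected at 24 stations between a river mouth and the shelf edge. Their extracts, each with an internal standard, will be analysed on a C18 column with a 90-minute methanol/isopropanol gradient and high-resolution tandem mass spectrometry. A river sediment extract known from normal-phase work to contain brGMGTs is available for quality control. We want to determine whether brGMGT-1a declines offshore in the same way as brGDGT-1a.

The result depends chiefly on where we search for brGMGT-1a. Its late elution in normal phase, together with the early elution of isoprenoid GMGTs on C18, suggests a window several minutes before brGDGT-1a. Such a window would risk false absences along the entire transect. On gradients like ours, the compound is expected to elute just behind brGDGT-1a, with two maxima delayed by about 0.4 and 0.7 minutes.

**Location.** In every run, brGDGT-1a ([M+H]⁺ 1022.010) will serve as the retention marker. The 1019.994 trace will be reviewed first over the subsequent minute, including the marker's tail, and afterwards over its full length.

**Mass tolerance.** Traces will be extracted at about 3 ppm. The lipids may partly co-elute, and a broad tolerance would merge brGDGT-1a with the second carbon-13 isotope peak of brGMGT-1a, roughly 9 ppm lower.

**Identity.** All candidates will undergo MS/MS, because neither timing nor exact mass excludes brGDGT-1b. Ready loss of one whole alkyl chain will indicate an unbridged compound. Suppression of that loss will support a bridged assignment.

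**Local verification.** The expected delays have not been established across methods, and the difference from isoprenoid behaviour is unexplained. Before processing the stations, we will run the quality control extract in both separation modes, compare its distributions and set final windows from the delays we measure. We will also watch for changes in splitting offshore, where the isomer mixture may differ. More highly methylated brGMGTs will be reported only after separate verification.

**Quantification.** Both confirmed peaks will be integrated, with no assumed correspondence to particular normal-phase isomers. For each lipid, the detected [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ areas will be summed and normalised to the internal standard and sediment dry mass.

**Interpretation.** Each lipid will be plotted against distance offshore. Lacking response factors, we will compare the shapes of these trends without claiming a true ratio between the compounds.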